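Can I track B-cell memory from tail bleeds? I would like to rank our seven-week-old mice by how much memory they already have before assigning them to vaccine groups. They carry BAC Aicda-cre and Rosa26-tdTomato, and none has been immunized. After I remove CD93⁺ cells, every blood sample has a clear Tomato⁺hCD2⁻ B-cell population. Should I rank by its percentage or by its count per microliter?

Best answer: Neither is safe yet. Cre can fire while B cells develop, so most of those cells may be naive, having kept Tomato after losing CD93. Reports vary between labs, so check spare littermates. Divide the labeled fraction of splenic T2 cells by that of mature blood B cells. Assuming steady labeling and equal survival, this approximates the developmental share, and a value near one makes Tomato alone uninformative. Rank by labeled cells that are also class-switched, tallying IgM⁺ cells with CD73, CD80 or PD-L2 separately. Accept missing some real memory.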